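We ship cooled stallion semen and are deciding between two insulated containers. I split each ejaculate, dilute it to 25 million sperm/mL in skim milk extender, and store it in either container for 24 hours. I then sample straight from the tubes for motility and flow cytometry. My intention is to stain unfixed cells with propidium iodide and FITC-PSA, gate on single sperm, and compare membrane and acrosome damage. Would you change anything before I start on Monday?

Your staining plan is suitable. Live staining becomes misleading when motile sperm agglutinate, as happens in capacitating media with albumin, bicarbonate and calcium, because the singlet gate then favors dead cells. Your sperm stay in milk extender, where that is not expected, so fixation and disaggregation are unnecessary.

1. Mix each tube gently, warm an aliquot for a consistent time, and record total motility.
2. Dilute and stain a second aliquot by your normal protocol, keeping the delay before acquisition equal for both containers.
3. Set compensation and thresholds with unstained, single-stained and killed-sperm controls.
4. Exclude milk particles and other debris, and apply the same single-sperm gate throughout.
5. Count propidium iodide-negative cells as membrane-intact. In these unpermeabilized samples, PSA-positive cells have reacted or damaged acrosomes.
6. Compare the containers within each ejaculate, allowing for repeated collections from the same stallion.

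Present motility next to the cytometry, as you ordinarily would, expecting integrity to be similar or somewhat higher. Then choose the container that better preserves movement, membranes and acrosomes.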